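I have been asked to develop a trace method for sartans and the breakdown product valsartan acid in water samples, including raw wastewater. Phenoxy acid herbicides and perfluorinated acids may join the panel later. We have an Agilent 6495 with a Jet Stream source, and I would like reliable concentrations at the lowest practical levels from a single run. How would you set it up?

Your most important choice is to put 1 mM ammonium fluoride in the mobile phase instead of the conventional 0.1% formic acid. Most sartans then give about an order of magnitude more [M+H]+ signal, which holds on at least one system like yours. Expect quantification limits of a few tenths of a ng/mL for 2 µL of solvent standard. A tenfold improvement in real-sample limits has yet to be shown.

If the other acids join the panel, acquire them as [M−H]− in the same run, with the sartans in positive mode. Their responses differ by only about 20–40% between additives, and either additive may come out ahead.

Prepare wastewater as follows.

1. Add labeled surrogates to 100 mL of filtered sample at pH 6.5–7.5.
2. Load it onto a 150 mg mixed-mode weak anion exchanger, rinse with 10 mL of water, and dry the cartridge.
3. Wash off neutrals and bases with 5 mL of methanol.
4. Elute the acids with 2 mL of methanol:ammonia (98:2, made from 7 M methanolic ammonia).
5. Evaporate, adjust to 1 mL, and add 20 µL of formic acid to the extract.

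Most acids in raw wastewater extracts stay within about 20% of their solvent response. Valsartan acid is less suppressed than after a generic HLB cartridge but still loses about a third of its signal, so correct it with its own labeled surrogate.

Finally, spike an extract at 5–10 ng/mL and inject 2 µL in triplicate with each additive. Fix the column, gradient and source settings, flush between additives, and widen the acquisition windows to allow for retention shifts. Compare area and signal-to-noise on every compound's weaker transition. Adopt ammonium fluoride if it improves signal-to-noise for the compounds that limit your method, and choose formic acid if it does not.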